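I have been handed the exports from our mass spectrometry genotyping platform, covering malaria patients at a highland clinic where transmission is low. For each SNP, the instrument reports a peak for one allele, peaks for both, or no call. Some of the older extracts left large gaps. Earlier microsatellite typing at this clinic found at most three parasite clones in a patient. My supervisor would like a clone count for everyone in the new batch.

Peaks reduce to categorical calls, so THE REAL McCOIL applies. I am tempted to leave maxCOI high and trust single peaks to exclude large counts. But at low transmission, entirely homozygous samples can receive huge estimates, particularly with many missing or minor-allele calls. I will set maxCOI to 3, following the microsatellites, and start M0 at 2. Since that advice rests on simulations, I will rerun with other caps and starts. Jumps in samples without double peaks are artifacts, while capped samples with enough double peaks to support more clones justify raising the limit.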